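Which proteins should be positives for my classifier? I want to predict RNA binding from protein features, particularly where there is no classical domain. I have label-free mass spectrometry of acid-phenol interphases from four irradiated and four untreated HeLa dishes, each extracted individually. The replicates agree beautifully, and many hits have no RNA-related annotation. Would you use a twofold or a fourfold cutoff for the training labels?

Neither cutoff gives trustworthy labels. An interphase containing crosslinked complexes also retains more uncrosslinked protein, so your untreated dishes set the baseline too low. Bystanders can be strongly and consistently enriched, and your model could learn what gets carried through phenol. Cross-validation would miss this because the held-out labels share the error.

Rebuild the labels before training. Grow heavy and light SILAC cells, irradiate one population, and mix them equally before adding phenol. Both now experience the same carryover. Use repeated lithium chloride and isopropanol precipitation to reduce free protein.

For irradiated intensity CL and control intensity nCL, the bound-to-free ratio is (CL − nCL)/(2 × nCL). Rank by that ratio and abundance, setting aside scarce proteins and ratios under 1. You cannot apply this formula to your existing table.

Next, blot equal aliquots with and without RNase, before any proteolysis. Reserve "confirmed binder" for proteins whose normal-mass band grows as the RNA is removed. Leave failures unlabeled, because real binders can be missed. Without new data, describe your model as predicting UV enrichment.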